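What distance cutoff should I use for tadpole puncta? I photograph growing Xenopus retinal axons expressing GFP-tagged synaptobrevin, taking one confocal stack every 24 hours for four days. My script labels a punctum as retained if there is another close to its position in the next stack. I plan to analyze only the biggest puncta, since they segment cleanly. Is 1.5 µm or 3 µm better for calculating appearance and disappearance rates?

Neither cutoff is safe. Developing presynaptic puncta, even big ones, can migrate, split and merge within minutes. A tight cutoff scores a migrant as a disappearance plus an appearance, while a loose one confuses neighbors. Expect inflated turnover, probably most in younger axons.

From your daily images, report only net density change, 100 × (D₂ − D₁)/D₁, where D is count/volume in the same region. Follow individual puncta in stacks taken every 30 seconds for up to 30 minutes. The size of the daily error is unknown, but such recordings will show how mobile your puncta are.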